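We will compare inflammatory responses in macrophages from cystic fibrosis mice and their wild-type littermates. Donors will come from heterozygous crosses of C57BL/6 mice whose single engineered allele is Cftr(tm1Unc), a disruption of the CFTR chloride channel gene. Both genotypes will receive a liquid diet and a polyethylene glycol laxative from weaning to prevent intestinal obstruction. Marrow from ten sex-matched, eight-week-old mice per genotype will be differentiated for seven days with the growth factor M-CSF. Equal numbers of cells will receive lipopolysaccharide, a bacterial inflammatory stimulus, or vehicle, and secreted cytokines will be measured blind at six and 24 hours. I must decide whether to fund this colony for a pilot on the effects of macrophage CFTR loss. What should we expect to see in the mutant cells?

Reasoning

Losing CFTR affects the whole mouse, so the mutant donors may be smaller and have inflamed intestines, which could prime their marrow. However, seven days in M-CSF involves several rounds of division in identical medium, removing host cytokines and replacing mature cells with newly differentiated ones. Some epigenetic memory could persist, but that would be a mechanistic question to follow a positive pilot.

The laxative also changes gut mucus and bacteria, and the liquid diet changes nutrition. If only mutants received them, treatment would be inseparable from genotype. Here both groups get both from weaning, and polyethylene glycol is barely absorbed, so I see little opportunity for it to create a difference in culture.

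The allele brings along some neighboring DNA from the 129 strain in which it was made. That strain carries defective caspase-11, an intracellular lipopolysaccharide sensor, which gives me pause. But that gene is on chromosome 9 and Cftr is on chromosome 6, so even a surviving copy would segregate independently among littermates. There is also no rescue transgene or Cre driver to contribute effects of its own.

M-CSF shapes macrophage behavior as well as supporting growth, favoring a relatively restrained inflammatory state. Could that hide the phenotype? These cells still respond strongly through TLR4 and express low levels of CFTR, whose loss tends to prolong that signaling. Ten mice per genotype gives about 80% power for a difference of 1.3 standard deviations, so a subtle effect could be missed, but that is reasonable sensitivity for a pilot.

I would fund the colony and run the experiment as planned. I expect the mutant cells to secrete more inflammatory cytokines after lipopolysaccharide, particularly IL-6 and the chemokine KC, and probably TNF, with little difference under vehicle. The increase should be moderate, with overlap between individual mice. I am fairly confident of the direction, and less sure of its size or which time point will show it best.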